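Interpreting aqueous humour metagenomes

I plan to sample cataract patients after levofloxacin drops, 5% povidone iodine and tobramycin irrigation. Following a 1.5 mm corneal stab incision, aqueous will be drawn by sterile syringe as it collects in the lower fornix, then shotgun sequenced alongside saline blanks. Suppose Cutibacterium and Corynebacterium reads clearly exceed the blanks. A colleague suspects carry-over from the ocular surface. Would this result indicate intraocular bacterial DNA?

Your colleague's concern fits the collection route. Fluid pooling in the fornix has crossed the cornea and mixed with tears on the conjunctiva, where Cutibacterium and Corynebacterium are typical residents. Antibiotics and iodine reduce viable bacteria but leave DNA that can still be sequenced. Aqueous contains so little microbial material that even slight surface carry-over could dominate, and saline blanks never touch the eye, so they cannot control for it.

Instead, aspirate directly from the anterior chamber with a needle before any other incision, and sequence paired conjunctival swabs taken after antisepsis. As planned, the result would not indicate intraocular bacterial DNA, because the ocular surface is the likelier source.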